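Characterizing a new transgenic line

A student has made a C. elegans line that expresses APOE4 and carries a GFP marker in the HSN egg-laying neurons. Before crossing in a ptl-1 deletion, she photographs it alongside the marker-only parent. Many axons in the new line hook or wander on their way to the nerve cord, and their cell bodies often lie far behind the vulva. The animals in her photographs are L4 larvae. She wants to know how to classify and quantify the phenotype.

The usual approach is to call a misrouted axon a guidance error, and its flaw is that shape alone does not reveal when the route went wrong. In APOE4 worms, HSN axons can grow out normally and then acquire kinks and hooks by adult day 3. Dismissing those shapes as developmental discards a sign of dysfunction.

These animals, however, are larvae. Their axons went astray before adulthood, and the posterior cell bodies point to incomplete migration. The ordinary developmental reading is the right one.

Code the images to hide genotype. Score each axon as normal or misrouted, accepting both a direct ventral route and an anterior run with one right-angle ventral turn. Divide misrouted axons by scored axons, and compare the strains with a chi-squared test. Measure each soma's distance from the vulva and nerve cord. Larvae carry no embryos, so they need no sterilization.

Report guidance and migration defects. Before attributing them to APOE4, examine an independent line, since an insertion site or background mutation could be responsible.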